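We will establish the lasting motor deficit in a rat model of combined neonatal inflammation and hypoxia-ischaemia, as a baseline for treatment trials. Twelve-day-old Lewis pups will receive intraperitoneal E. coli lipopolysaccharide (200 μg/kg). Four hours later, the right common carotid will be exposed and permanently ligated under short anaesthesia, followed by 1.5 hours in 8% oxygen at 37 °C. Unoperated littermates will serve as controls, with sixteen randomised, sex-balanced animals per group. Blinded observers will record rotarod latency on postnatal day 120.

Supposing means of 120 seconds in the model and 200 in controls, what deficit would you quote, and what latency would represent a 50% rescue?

The controls are unoperated, so the comparison includes anaesthesia, a neck incision and maternal separation along with the intended injury. For that to matter, those brief procedures would have to impair rotarod performance 108 days later by an appreciable part of the observed gap. That is unlikely. The wound heals within a couple of weeks, and any lasting motor effect of one short anaesthetic and separation should be small beside that of carotid ligation with 90 minutes of hypoxia. The baseline is also meant to describe the whole procedure, which treated and untreated injured animals will share in later trials. Unoperated littermates are a suitable healthy reference.

I would quote a deficit of 80 seconds, or a 40% reduction from the control latency of 200 seconds, with a confidence interval calculated from the individual animals. A 50% rescue recovers half of that gap, or 40 seconds, and so corresponds to a mean latency of 160 seconds, which is 80% of control performance.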